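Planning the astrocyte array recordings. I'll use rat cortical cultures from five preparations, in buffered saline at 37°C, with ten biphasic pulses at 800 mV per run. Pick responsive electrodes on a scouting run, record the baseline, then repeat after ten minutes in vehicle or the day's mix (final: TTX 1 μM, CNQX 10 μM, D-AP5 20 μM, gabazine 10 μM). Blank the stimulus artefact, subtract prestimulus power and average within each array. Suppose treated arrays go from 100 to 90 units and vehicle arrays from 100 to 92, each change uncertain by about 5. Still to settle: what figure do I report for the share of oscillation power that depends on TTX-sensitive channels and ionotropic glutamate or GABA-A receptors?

The treated arrays lose 10 units, but the vehicle arrays lose 8 through time, handling and repeated stimulation, so only 2 of the original 100 can be assigned to the drugs. If the two uncertainties are independent standard errors, they combine to about 7 units. Your separate scouting run helps here, because the baseline is not inflated by having been used to select electrodes.

With a near-null result, it is fair to ask whether the mix worked. To conceal a large dependence, though, it would have to be largely inactive. These are standard blocking concentrations, TTX at 1 μM is roughly a hundred times its half-blocking concentration on sensitive channels, and ten minutes is ample for access to a monolayer. A modest dilution error would change little, and a gross failure repeated across daily mixes is unlikely. Testing an aliquot on a spiking neuronal culture would be a cheap reassurance, chiefly for the TTX, but nothing here suggests a bad mix.

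The other consideration is what the power consists of. Blanking and subtracting prestimulus power would not remove lingering electrode noise caused by the pulses. If that made up half the signal, the share of the cellular part would double, along with its uncertainty. That matters for claims about astrocytes, which would need cell-free and fixed-cell comparisons, but it leaves the share of measured power unchanged.

I would report about 2% of baseline power, with a standard error of about 7 percentage points, and describe it as no detectable dependence on these targets. The rough 95% interval is −12% to +16%, somewhat wider if estimated from only five preparations. A small contribution remains possible, but most of the measured power persists under combined blockade. The figure applies to the mixture as a whole and does not identify what generates the remainder.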